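A hasty reader of a micrograph may assign a protein to caveolae, small membrane pits, when it really sits on the rim of an adjoining clathrin-coated pit. The two overlap even at super-resolution, so clathrin needs its own label.

A spectrum can mislead too. Loose pigment travels with purified photosynthetic complexes, and unequal amounts make a mutant's built-in pigments look altered until both samples are purified again. In each case, being close is scored as belonging.

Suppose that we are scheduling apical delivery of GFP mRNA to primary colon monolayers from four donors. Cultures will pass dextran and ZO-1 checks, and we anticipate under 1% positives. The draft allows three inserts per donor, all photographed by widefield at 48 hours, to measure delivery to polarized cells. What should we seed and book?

Widefield cannot tell the sheet from unpolarized cells resting on it. Like the adjoining pit or the loose pigment, these could donate their signal and inflate delivery, even in cultures that pass both checks. Resolving them is better than stripping them off, because epithelia can extrude cells after entry, and those would be lost evidence. The schedule must allow for finding both where positives lie and how they got there.

1. Seed extra inserts per donor for unexposed controls and earlier fixation, for example at 12 and 24 hours.
2. Book confocal time for full-height stacks, at steps of 1 µm or less. The uppermost layer alone will mislead.
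3. Reserve time to classify every positive in orthogonal views, tallying integrated and overlying cells separately.
4. Before rejecting overlying positives, compare control inserts and inspect apical washes. Positives appearing first within the sheet and later above it suggest extrusion.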